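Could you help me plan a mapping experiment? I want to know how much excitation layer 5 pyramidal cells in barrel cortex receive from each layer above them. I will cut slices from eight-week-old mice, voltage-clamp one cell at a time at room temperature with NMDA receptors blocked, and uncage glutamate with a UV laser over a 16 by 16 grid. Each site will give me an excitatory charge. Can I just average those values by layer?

Each uncaging flash also recruits fast inhibition from parvalbumin (PV) interneurons, which lowers the excitation you record. Plain averages will miss about a third of the layer 2/3 and layer 4 input seen with those cells silenced, so map every neuron both ways.

Use PV-Cre mice, inject Cre-dependent eNpHR3.0 virus 2–4 weeks ahead, and confirm that expression spans the grid. For the silenced map, apply full-field 593 nm light from 7 ms before to 60 ms after each flash, bright enough to stop uncaging-evoked spikes in labeled cells. Hold near chloride reversal, sum excitatory currents starting 3–25 ms after the flash, and subtract expected spontaneous activity. Avoid bath GABA-A blockers, which risk epileptiform activity.

Is this sure to give you the true connectivity? No. Silencing does reveal more input in this preparation, but only about half of PV cells will express the opsin. The gain could also reflect extra spikes per cell or a wider excitation area instead of hidden connections. Collect both maps and report them side by side for each layer.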